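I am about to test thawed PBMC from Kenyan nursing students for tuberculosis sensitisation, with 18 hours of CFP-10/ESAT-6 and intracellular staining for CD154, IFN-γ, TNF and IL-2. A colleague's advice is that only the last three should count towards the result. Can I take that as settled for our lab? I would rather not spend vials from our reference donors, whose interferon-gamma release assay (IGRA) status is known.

Start with that advice, but do check it. Among South African adolescents, this assay detects CD154 above background in most future converters while they remain IGRA-negative, and only the cytokines increase significantly at conversion. Your population is different, and results are inconsistent across labs.

Define responders by CD4 cells producing any of the three cytokines, at threefold background or more, with a false discovery rate of at most 0.01 in the MIMOSA model. Thaw IGRA-negative and IGRA-positive reference vials, score both readouts, and admit CD154 only if it separates the groups.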